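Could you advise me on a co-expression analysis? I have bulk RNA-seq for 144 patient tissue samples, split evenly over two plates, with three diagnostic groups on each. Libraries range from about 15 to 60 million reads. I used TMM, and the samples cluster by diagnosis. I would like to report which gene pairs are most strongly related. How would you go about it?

Start by finding out whether your normalized genes still follow library size. TMM gives each sample one factor, yet many genes do not grow in proportion to the total. The trends that scaling leaves or creates can inflate or bury correlations, even within a plate and despite good clustering. For TMM this follows from its form, so verify it directly.

Calculate Spearman's correlation between each gene and L, the log sum of filtered raw counts. Your reference band is ±2/√144, about ±0.17. If roughly 95% lie inside and your genes of interest show no trend, carry on with TMM.

Otherwise, adjust gene by gene. I would use RUV-III on log raw counts, with housekeeping genes as initial controls. For each diagnosis and plate with at least 12 samples, supply the averages of the three largest and three smallest libraries as pseudo-replicates. Remove the fewest factors that clear the dependence while retaining diagnostic groups and familiar co-expression, since biology linked to L can be lost. Then rank the pairs and validate the leading ones on a different platform.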